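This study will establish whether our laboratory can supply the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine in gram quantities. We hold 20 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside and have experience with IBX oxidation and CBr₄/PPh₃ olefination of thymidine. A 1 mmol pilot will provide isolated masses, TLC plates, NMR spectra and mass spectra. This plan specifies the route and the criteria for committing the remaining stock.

The pilot will use N3-benzoylated material, because the unprotected fluorouridine is liable to give a polar product that further heat or time cannot convert. Reaction between base and aldehyde is the suspected, unconfirmed cause.

1. The tritylated stock will receive benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine at room temperature for 3–4 hours. Workup and detritylation with 3% trichloroacetic acid and triethylsilane in dichloromethane will follow.

2. The purified alcohol will advance only if it lacks the imide NH signal and shows a benzoyl carbonyl near 168–170 ppm.

3. It will undergo shielded IBX oxidation (2.5 equivalents, acetonitrile, 85 °C bath, two hours). The filtered, dried aldehyde will be added to CBr₄/PPh₃ (2 and 4 equivalents) premixed in ice-cold dichloromethane, then stirred for two hours at room temperature.

4. Identification will require a vinyl doublet near 6.25 ppm in CDCl₃ and a 1:2:1 dibromide pattern. Yield calculations will include the benzoyl's additional 104 g/mol.

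A yield near 50% across oxidation and olefination will justify scaling up. Predominantly polar material will prompt a check for benzoyl loss before any conditions are changed.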